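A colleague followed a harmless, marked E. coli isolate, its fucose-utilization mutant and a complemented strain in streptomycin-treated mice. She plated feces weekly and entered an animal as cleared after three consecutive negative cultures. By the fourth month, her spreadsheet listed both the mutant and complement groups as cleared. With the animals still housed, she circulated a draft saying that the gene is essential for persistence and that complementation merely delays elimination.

Her data support conclusions about the duration of detectable shedding only. Bacteria missing from feces for a couple of months can remain inside at one or two orders of magnitude above the fecal limit. Her complement could be at wild-type levels internally, and her mutant's defect could be regional. Support for this comes from a single strain background, so she should test her own.

The essential revision is to necropsy every mouse at one endpoint, including those marked cleared. After taking final feces, she should collect proximal small intestinal, ileal, cecal and colonic contents without carryover, then weigh, homogenize, dilute and plate each on the same selective medium. CFU/g equals colonies × dilution factor × suspension volume ÷ (plated volume × mass), with one colony defining the limit.

She should compare loads and fractions positive within segments, verify colonies from fecal-negative mice, and exclude loss of any plasmid-borne marker. Rescue should be assessed separately for shedding, load and distribution. Without these samples, the draft must say that final carriage and its restoration remain undetermined.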